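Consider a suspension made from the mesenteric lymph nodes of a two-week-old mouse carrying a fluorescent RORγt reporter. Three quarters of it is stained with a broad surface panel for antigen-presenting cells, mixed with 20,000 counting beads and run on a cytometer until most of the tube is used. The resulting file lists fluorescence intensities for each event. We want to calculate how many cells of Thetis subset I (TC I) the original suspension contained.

Count all lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, with no requirement for reporter signal. The reason follows from how a cell becomes a counted event.

Let N be the true number of TC I. A fraction f enters the stain, a fraction a of that tube is acquired, and a fraction p of the acquired TC I passes the gates. The event count is therefore E = N × f × a × p.

We know f from pipetting, and a equals beads acquired divided by beads added. Neither reveals p, which the ordinary calculation assumes to be one. However, TC I make so little RORγt that their reporter fluorescence overlaps background. Demanding a positive signal lowers p to roughly 0.5–0.6, and the answer shrinks accordingly.

A fixed correction is unsafe because p changes whenever RORγt expression does. RORγt-Cre fate mapping also falls short, since most of the overlooked cells remain unlabelled. We must instead bring p close to one by using other markers.

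1. Begin with viable, single CD45+ cells.
2. Remove other lineages using TCRβ, TCRγδ, CD19, B220, NK1.1, CD88, Ly6C and high Siglec-F.
3. Discard CXCR6+ events to eliminate lymphoid tissue inducer cells.
4. Retain MHCII-high events, back-gating reporter-positive TC I to locate the edge.
5. Separate TC I from conventional dendritic cells by keeping NCAM1+ events, as judged against a fluorescence-minus-one tube. These events are E.

Rearranging gives N = E × (beads added ÷ beads acquired) ÷ f, which here is E × (20,000 ÷ beads acquired) ÷ 0.75.

The reporter now becomes a measurement made on the population. Threshold it on a mouse lacking the reporter, and state both fractions alongside N. Almost uniform positivity suggests that RORγt selection remains upstream.

The formula is general, but the rough value of p rests on one reporter, age and site. Elsewhere, or during inflammation, verify the gate by sorting and sequencing its reporter-negative cells.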